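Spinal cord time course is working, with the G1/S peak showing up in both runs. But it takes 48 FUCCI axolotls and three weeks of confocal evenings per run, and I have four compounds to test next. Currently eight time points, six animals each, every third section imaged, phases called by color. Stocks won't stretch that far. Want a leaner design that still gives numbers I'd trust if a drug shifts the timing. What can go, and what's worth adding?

I'd cut to three time points (rise, peak and fall) with four animals each, and run all four compounds against one shared vehicle group. That is 60 animals instead of 240. Keep both flanks, because the peak alone can't distinguish a delay from a weaker response. If that is still too many, screen on the two flanks with three animals each, 30 in total, and give only hits a fuller course. This will miss small shifts.

Before committing, subsample your two existing runs to see how few animals and sections still recover the peak, and what shift you could detect. Sections are the cheapest cut, since the animal is the replicate. Try four to six per animal at fixed distances from the injury or another landmark, with automated nuclear segmentation.

Add EdU for about 12 to 24 hours before harvest, long enough to span G2 plus M, with phospho-H3 on adjacent sections. Your untreated peak is probably mostly G1/S, but double-positive cells can also be in G2/M, so by color alone a drug causing G2 arrest could mimic a bigger or later peak. Score unlabeled double positives as G1/S and labeled ones as G2/M. This split may not hold everywhere, and cells arrested before the pulse stay blank, so check in each group that mitoses are labeled and green-only nuclei essentially are not, and confirm hits by DNA content. Match size and temperature, randomize within clutches, and score blind. Bank the spare sections.

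If your animals are small and transparent enough, repeated live imaging of five or six per group saves the most stock and gives each animal its own curve. Check it against sections first, and keep EdU for the endpoint.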